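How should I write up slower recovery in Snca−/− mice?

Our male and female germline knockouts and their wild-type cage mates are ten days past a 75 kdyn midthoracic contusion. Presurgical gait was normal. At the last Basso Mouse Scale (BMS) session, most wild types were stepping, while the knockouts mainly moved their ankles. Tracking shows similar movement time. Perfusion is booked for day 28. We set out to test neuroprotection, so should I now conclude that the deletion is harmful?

Use day 14 to find out whether the knockouts can step when given more drive. A shortfall of roughly two points can coexist with superior axon sparing and ordinary activity in this genotype. The likely reason is a dopamine weakness that was compensated until the injury.

Score every mouse of both genotypes, administer 1 mg/kg of the direct D1/D5 agonist SKF-81297 intraperitoneally, and let the same blinded raters reassess 15 minutes afterwards. Compare individual changes between genotypes, noting who reaches plantar stepping at BMS 4. Track movement for ten minutes with and without drug to detect general stimulation.

A passing, knockout-specific gain without hyperactivity suggests that the circuitry survived. No response is inconclusive, since damage, dose or another transmitter could explain it. This test rests on little evidence, so add randomized vehicle injections if numbers allow. Your wild types already step and may have less room to improve, which makes low-scoring controls valuable too.

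Leave drugged scores off the recovery curve. Decide about neuroprotection by counting axons and neurons out to about 600 µm from the epicentre, analysed by sex.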